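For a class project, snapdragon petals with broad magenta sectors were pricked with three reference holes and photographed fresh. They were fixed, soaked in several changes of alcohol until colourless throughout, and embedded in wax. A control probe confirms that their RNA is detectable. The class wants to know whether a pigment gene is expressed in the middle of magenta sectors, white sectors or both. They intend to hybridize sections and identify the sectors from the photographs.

**Question 1. When would going straight to dewaxing sacrifice useful information?**

It would do so when the sections still held their colour pattern. Snapdragon pigments can persist through fixation, dehydration and embedding, although retention may vary with the protocol. Photographing such sections in wax allows colour and expression to be compared in the very same cells.

**Question 2. Does that concern apply to this material?**

It does not. These petals were already colourless throughout before they entered the wax. Dewaxing has no visible pattern left to remove, so the fresh photographs are the right reference and the class should follow its plan.

**Question 3. How should the class proceed, and what can it conclude?**

Cut sections through the reference holes, record their orientation, and dewax and hybridize normally with a sense control. Use the holes to place each section on its photograph, allowing for shrinkage. Score signal well inside each sector in several flowers. This establishes which broad sectors express the gene, though it cannot resolve offsets of a few cells at their edges.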